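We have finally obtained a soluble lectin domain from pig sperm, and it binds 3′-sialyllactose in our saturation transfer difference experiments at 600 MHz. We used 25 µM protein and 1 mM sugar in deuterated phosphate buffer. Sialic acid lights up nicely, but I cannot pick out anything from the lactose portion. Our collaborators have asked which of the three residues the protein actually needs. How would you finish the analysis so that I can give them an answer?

A difference peak appears when a nonexchangeable ligand proton spends time within about 5 Å of saturated protein protons and then returns to solution. Hydroxyls are deuterated in your buffer, so their hydrogen bonds leave no direct trace. Galactose may therefore look uninvolved, right down to its linkage proton H3, while providing around 30% of the binding surface.

Removing that much can make binding undetectable. With ligand in excess, occupancy is [L]/([L] + Kd). For illustration, a loss of 1.4 kcal/mol would move a Kd of 5 mM to about 50 mM, reducing occupancy at 2 mM from 29% to 4%. Nobody can give you reliable odds that your protein behaves this way, so test it as follows.

First, quantify each resolved proton by subtracting its on-resonance intensity from its off-resonance intensity and dividing by the latter. Leave crowded positions undetermined.

Second, and most importantly, obtain 2-O-methyl-α-Neu5Ac and 6′-sialyllactose. One removes the lactose, and the other changes how it is attached. Measure both and repeat the parent, using 25 µM protein, 2 mM ligand, 2 s saturation and 286 K.

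Third, consider a tube containing both sialyllactoses, which gives you a built-in positive control. Follow each through its own sialic acid equatorial H3 peak. Competition could conceal the 6′ compound, so test it separately if it disappears.

Fourth, match the pattern to an answer.

| Compounds that bind | Interpretation |
|---|---|
| All three | Sialic acid suffices, though affinities may vary. |
| Parent only | Galactose and its linkage are probably needed. |
| Parent and glycoside | The α2,6 isomer may clash. |
| Both trisaccharides only | Extra contacts probably tolerate either linkage. |

Finally, seek independent support from a titration, competition assay or complex structure. A properly folded mutant with a blocked site should lose its signals if binding is specific. Tell your collaborators the concentration at which any compound went undetected, and use a second assay to exclude tight binding with slow release.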